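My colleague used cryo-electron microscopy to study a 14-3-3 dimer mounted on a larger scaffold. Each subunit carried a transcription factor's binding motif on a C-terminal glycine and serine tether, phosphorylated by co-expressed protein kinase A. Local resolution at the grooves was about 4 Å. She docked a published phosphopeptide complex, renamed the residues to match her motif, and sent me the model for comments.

A good docking fit establishes neither register nor direction here. A tether serine lying ahead of the motif's arginines may acquire a phosphate and bind in reverse, whichever instrument makes the map. She should follow the density from the conserved tryptophan ending each folded domain and count residues to the pocket. If an uninterrupted connection cannot hold enough, the tether is the likely occupant. She should then refine the possible sites in both orientations, reporting a tie as ambiguous. Such reversal is sparsely documented, and replacing the tether serines with alanine would test it directly.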